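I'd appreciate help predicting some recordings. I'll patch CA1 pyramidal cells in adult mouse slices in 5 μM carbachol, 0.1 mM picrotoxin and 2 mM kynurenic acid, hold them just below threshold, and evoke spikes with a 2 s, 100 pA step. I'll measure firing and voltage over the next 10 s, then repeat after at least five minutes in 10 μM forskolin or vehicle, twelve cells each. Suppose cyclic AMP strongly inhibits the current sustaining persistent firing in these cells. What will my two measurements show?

Your step fixes the injected current, but the trigger for persistent firing is largely the calcium that enters during the evoked spikes. If forskolin sharply reduced the number of those spikes, firing could fail afterwards even with the sustaining current intact.

That would require forskolin to make the cells much less responsive to the step, and in CA1 pyramidal cells cyclic AMP generally pushes the other way. Through protein kinase A, it suppresses the slow afterhyperpolarisation and reduces spike frequency adaptation, although carbachol will already have produced part of that effect. Cyclic AMP can also enhance the h-current and lower input resistance somewhat, but you are holding each cell just below threshold, from which 100 pA for 2 s should still drive a substantial train. Losing the sustaining current may itself remove a few spikes late in the step, but that would be a consequence of the inhibition you are testing. A weakened trigger is therefore an unlikely explanation for a large effect.

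Both measurements should fall in forskolin. In carbachol alone, responsive cells will remain depolarised after the step, by roughly several to ten millivolts or more, and keep firing at roughly a few to ten hertz through much or all of the 10 s window. With fast synaptic transmission blocked, this mainly reflects their intrinsic calcium-activated cation current.

After forskolin, the same cells will still spike during the step, but firing afterwards will drop to zero or a few early spikes. The plateau will shrink markedly, with the voltage returning towards its pre-step level, perhaps after a small, brief afterdepolarisation. Vehicle cells should largely retain both responses, so the before-and-after decreases in firing rate and mean depolarisation will be clearly greater in the forskolin group.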